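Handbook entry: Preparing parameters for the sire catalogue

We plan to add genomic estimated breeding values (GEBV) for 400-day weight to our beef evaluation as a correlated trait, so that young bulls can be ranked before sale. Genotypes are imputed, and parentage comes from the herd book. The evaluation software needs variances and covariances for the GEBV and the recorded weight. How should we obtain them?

1. Select genotyped animals outside the training set, so that their own records cannot inflate the correlation. Remove pedigree mismatches.
2. Build the relationship matrix from at least three ancestral generations where available, because the variance partition depends on these links.
3. Pre-adjust weights and drop single-record contemporary groups, which offer no comparisons.
4. Set up bivariate REML with a mean for the GEBV and contemporary group for weight. Add maternal genetic and permanent environmental effects for weight, since dams influence growth.
5. Estimate the GEBV residual variance along with the weight residual, both additive variances and their covariance. This step matters most. Fixing that residual near zero assumes a GEBV heritability of 1, yet in beef cattle with imputed genotypes and recorded pedigrees the estimate can be as low as about 0.4.
6. Include the residual covariance when some animals have both records, since only they inform it.
7. Send the estimated components to the catalogue team, with GEBV heritability beside the genetic correlation and standard errors for both.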